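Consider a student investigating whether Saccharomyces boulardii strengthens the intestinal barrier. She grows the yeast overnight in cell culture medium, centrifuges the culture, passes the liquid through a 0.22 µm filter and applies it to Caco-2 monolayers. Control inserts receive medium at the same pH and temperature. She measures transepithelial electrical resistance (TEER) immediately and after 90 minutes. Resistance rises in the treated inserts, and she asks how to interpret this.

The filter has removed the yeast cells, so TEER is a suitable readout. Early rises are misleading when live yeast sit on the monolayer, where they raise resistance nonspecifically for about six hours and make tracer flux necessary. These inserts received only soluble material.

The student should proceed as usual. She subtracts the blank insert's resistance, multiplies by membrane area, and divides each 90-minute value by its initial value. A ratio reproducibly above that of the matched controls supports barrier tightening by the conditioned medium.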